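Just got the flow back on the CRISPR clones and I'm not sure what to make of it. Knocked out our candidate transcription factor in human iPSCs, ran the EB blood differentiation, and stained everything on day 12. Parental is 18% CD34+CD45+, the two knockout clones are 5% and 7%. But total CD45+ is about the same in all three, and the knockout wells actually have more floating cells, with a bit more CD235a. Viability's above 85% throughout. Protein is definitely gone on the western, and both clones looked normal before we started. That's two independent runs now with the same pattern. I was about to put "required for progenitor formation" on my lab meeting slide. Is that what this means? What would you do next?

Not yet. With CD45+ preserved and more floaters, your knockouts still make blood. My best bet is that progenitors form but mature early, losing CD34. A shift towards primitive, erythroid-biased output is also possible. For the slide, I'd write "Knockout reduces the CD34+CD45+ fraction at day 12."

Next, stain on days 6, 8, 10 and 12 for CD34, CD43, CD45, CD235a and CD41, counting absolute numbers from floaters and EBs, since extra mature cells could simply dilute the progenitors. Plate colony assays on days 8 and 12.

A normal early peak that fades faster suggests a maintenance defect, whereas low numbers and colonies throughout support impaired formation. Early CD235a with mostly small erythroid colonies favours primitive bias. Include an unedited sibling clone, then confirm by rescue.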